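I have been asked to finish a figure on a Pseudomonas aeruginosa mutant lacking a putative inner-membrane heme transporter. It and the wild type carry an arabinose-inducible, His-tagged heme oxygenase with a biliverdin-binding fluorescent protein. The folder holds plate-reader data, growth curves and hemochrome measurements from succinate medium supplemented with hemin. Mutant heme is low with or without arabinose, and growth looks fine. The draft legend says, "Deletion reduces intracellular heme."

My first impulse is to approve that legend. But which of these cultures lacked the sensor? None did.

That matters because the oxygenase consumes heme. I was counting the no-arabinose flasks as sensor-free, yet the promoter can leak, and a transport mutant might handle a small drain quite differently from wild type. The hemochrome data only confirm what was in those possibly altered cells. Healthy growth doesn't show that their heme was undisturbed. My conclusion about the deletion was unjustified: without the sensor, this mutant could have more heme than wild type.

Here is what I need to do.

First, I'll put empty vector into both backgrounds. I'll grow them alongside induced and uninduced sensor strains, using one batch of medium, the same hemin concentration and the same harvest time, and repeat from independent colonies.

Second, I'll measure heme chemically in all six groups and divide by biomass.

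Third, I'll calculate R = mutant/wild type for each condition. The empty-vector R decides what the legend says.

Fourth, I'll calculate log R(sensor) − log R(empty vector) within each repeat, separately for induced and uninduced cells, and put a confidence interval on each mean. A clear departure from zero will tell me the effect depends on the construct.

Fifth, I'll run an anti-His blot on uninduced cells. Finding oxygenase would make leakage a plausible explanation without proving it responsible.

Sixth, I'll check the empty-vector pair by both pyridine hemochrome and porphyrin fluorescence. The latter strips iron from heme and also picks up existing protoporphyrin, so I'll subtract an unheated blank. If the assays still disagree, I'll call the direction unresolved.

The deficit may survive. Evidence for reversals is too thin to give me odds or a correction factor. For now, my legend reads, "Among sensor-carrying cells, the mutant contains less heme."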